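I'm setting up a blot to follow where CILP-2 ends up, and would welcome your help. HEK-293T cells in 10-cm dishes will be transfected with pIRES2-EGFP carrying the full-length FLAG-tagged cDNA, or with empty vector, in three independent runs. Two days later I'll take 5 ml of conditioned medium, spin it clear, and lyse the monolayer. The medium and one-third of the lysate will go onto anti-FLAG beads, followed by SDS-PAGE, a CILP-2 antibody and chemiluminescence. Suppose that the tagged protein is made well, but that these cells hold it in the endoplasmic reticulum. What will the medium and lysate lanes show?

The misleading outcome would be a medium band read as secretion, despite clean empty-vector lanes and three agreeing runs. Working backwards, the unseen step would be release from damaged transfected cells. Spinning removes cells but leaves soluble leaked protein, and empty-vector cells have no tagged protein to leak.

The sampling sets the scale. If the 5 ml is all the medium, that lane represents three times as much of the dish as the lysate lane. Release of roughly 1 to 3% of the protein would give a band about 3 to 9% as strong as the lysate band. Equal bands would require about a quarter of the protein to escape, implying conspicuous damage that is unlikely in healthy 293T cells at two days. Leakage could therefore produce a trace, but should not reverse the pattern unless the beads or exposure are badly saturated.

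Retained protein could also be lost with the lysate pellet if it aggregated. However, ordinary detergent lysis opens the endoplasmic reticulum, and nearly all of a well-expressed protein would have to be insoluble to leave that lane blank.

The transfected lysate should show a strong full-length band, roughly 130 to 150 kDa with core glycosylation, while the medium should be blank or show only a faint band of the same size on long exposure. Both empty-vector lanes should lack the specific band. If an appreciable medium band appears, probing unprecipitated medium for a soluble reticulum protein such as PDI would check for leakage.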